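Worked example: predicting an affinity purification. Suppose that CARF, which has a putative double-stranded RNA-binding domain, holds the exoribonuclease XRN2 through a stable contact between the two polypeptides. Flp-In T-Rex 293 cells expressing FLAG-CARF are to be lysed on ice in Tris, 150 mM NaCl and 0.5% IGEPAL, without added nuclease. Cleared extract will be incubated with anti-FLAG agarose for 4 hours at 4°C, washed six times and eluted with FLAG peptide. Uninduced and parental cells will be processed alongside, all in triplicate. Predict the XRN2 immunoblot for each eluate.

Your lysis and wash conditions are mild, so a stable CARF–XRN2 contact should survive them, and FLAG peptide should release the complex intact.

With no nuclease present, RNA could tether these two proteins, and neither control would reveal that. To change the prediction, though, RNA would have to be responsible for their association, whereas you have stipulated a stable protein contact. Tethering could add signal, but the band is expected without it. A nuclease-treated sample would matter if you were trying to infer the nature of the contact from the blot.

Leaky expression, particularly with traces of tetracycline in the serum, could also supply some bait in uninduced cells. It would need to approach induced levels, or saturate the available XRN2, to erase the contrast. Repression normally keeps it much lower, and a FLAG blot will show its extent.

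Expect a clear XRN2 band at roughly 110 kDa in all three induced FLAG-CARF eluates. The uninduced eluates should show no band or a much fainter one, and the parental eluates should be blank apart from any trace of bead background. XRN2 should be present in all inputs.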